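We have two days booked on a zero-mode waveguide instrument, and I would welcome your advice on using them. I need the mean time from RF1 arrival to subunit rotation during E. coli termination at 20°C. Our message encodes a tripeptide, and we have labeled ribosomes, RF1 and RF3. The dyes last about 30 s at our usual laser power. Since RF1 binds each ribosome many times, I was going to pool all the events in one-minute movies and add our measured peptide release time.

Build both days around the first RF1 binding on each ribosome, starting from intact peptidyl-tRNA complexes. That event includes an apparent activation step lasting about 30 s at your temperature. Subsequent bindings skip it and would swamp your pool. Hydrolysis and peptide departure total only about 0.5 s, so adding them could still leave your answer around tenfold low.

**Before the booking,** extend the dye lifetime toward 300 s by lowering the power and improving oxygen scavenging. Your present lifetime is about equal to the expected wait, which would lose half the first events and halve their apparent mean. Also check the temperature on the chip. Activation takes under a second at 30°C, so modest heating will distort it.

**On the first day,** start recording before delivering the factors, and continue for six minutes. Keep 10 frames per second to resolve the steps after rotation, which last roughly 0.25 to 1.5 s. Leave out ribosome recycling factor, and cover RF3 concentrations from zero to saturation with GTP present. Sort first and later bindings, then fit the first-binding means to:

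τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3])

K is the RF3 dissociation constant, ka is the activation rate, and k0 and k3 are the unassisted and RF3-assisted rotation rates. Fit later bindings without 1/ka. Expect k0 around 0.03 to 0.08 per second. The first-binding curve should level off high, because RF3 cannot speed activation.

**On the second day,** use labeled RF3 to time rotation from the binding that produces it, ignoring earlier unproductive visits. This fixes k3, probably near 3 per second, and lets you extract ka from the plateau, 1/ka + 1/k3.

**Afterward,** check that RF1 leaves rotated ribosomes at about 0.8 to 1 per second in both classes, and that this batch releases peptide promptly. Run bulk turnover with excess complexes and saturating RF3. Dividing active RF1 by the initial release rate should give roughly your plateau. Treat my figures as guides, since they cover only short peptides and one stop codon, and the mechanism remains unknown.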